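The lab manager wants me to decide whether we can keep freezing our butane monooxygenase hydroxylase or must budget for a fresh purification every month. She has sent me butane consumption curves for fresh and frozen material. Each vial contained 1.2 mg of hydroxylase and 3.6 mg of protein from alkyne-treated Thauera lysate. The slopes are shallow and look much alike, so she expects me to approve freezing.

Before I recommend anything, I need to know whether these slopes would register a loss of activity. The hydroxylase relies on the lysate for reductase and coupling protein, and the loading works out at a third of a milligram per milligram. In such mixtures a quarter can already mask activity, probably because the excess ties up those partners. Both samples might be suppressed, so their similarity says little about storage.

I will repeat the comparison with a single pool of lysate at 3.6 mg per vial. Multiplying by 0.1 gives a starting dose of 0.36 mg, and each sample also gets vials at 0.09, 0.18 and 0.72 mg. That factor is a rough lead from a different enzyme, so I must find the useful range myself. Mock-treated lysate with and without the largest dose will tell me whether either sample inhibits.

Using only doses that respond proportionally, I will subtract the treated lysate's rate and divide by hydroxylase mass. The frozen value divided by the fresh value then estimates how much activity survives, and I can base the budget on that.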